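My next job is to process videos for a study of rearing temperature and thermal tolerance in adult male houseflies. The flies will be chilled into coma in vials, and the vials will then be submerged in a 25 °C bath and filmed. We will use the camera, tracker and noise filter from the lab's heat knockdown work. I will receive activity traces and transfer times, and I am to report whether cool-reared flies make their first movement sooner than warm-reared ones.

This is the equipment we use for heat assays, so I should think about whether their scoring problem applies. With houseflies in submerged vials, automated last movement comes earlier than manual scoring under constant heat. On a ramp with the same threshold, it gives a higher CTmax. For either of those jobs, I would need hand scores from every treatment, and I could not let one assay vouch for the other.

Here, though, the flies are waking from cold, and the endpoint is their first movement. For that endpoint, automated and manual scoring show no detectable difference. That holds for adult males in a water-bath setup, which is what I will have. The causes of the heat biases are unsettled, but I don't need to know them to use an endpoint on which the methods agree.

That leaves a routine job.

1. I will match each vial to its rearing group and set time zero at its transfer into the recovery bath, so that all flies are timed from the same event.
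2. I will add up activity in 15-second bins, take away the highest signal from motionless flies, and turn negative results into zeros. This keeps background noise from being counted as waking.
3. I will find each fly's first bin with activity remaining. Recovery time is the time of that bin minus the transfer time.
4. I will count any flies that never move and treat them as unrecovered at the end of filming, since dropping them would make their group look quicker.
5. I will compare recovery times between rearing groups and report the difference with its uncertainty, stating that the endpoint was automated first movement.

Adding minutes because heat knockdown reads early would introduce an error, and so would subtracting them because CTmax reads high. Neither offset belongs to this assay. I will use the automated recovery times as they stand.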